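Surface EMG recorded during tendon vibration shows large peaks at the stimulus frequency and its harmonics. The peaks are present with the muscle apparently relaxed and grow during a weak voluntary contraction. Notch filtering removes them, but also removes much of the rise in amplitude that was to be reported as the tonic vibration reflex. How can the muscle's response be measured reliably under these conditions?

The most reliable approach is to measure the reflex as force or joint torque, with EMG as supporting evidence. Those peaks probably contain both movement artefact and real activity, because motor units lock to the vibration cycle. A notch removes both, and growth during contraction doesn't separate them, since a stiffer muscle also transmits vibration differently.

Fix the limb against a load cell, low-pass the force at about 10 Hz, and compare baseline with the last few seconds of a 20–30 second vibration. Remove force feedback during vibration, or participants will compensate for the reflex.

For the EMG, prepare the skin well, tape down the leads and keep electrodes well away from the vibrator. Then average the unrectified signal against the vibration cycle, ideally using an accelerometer. Artefact tends to be smooth and appears immediately, whereas the tonic reflex usually builds over seconds. Running the vibrator just clear of the skin reveals any electrical pickup.

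Calculate amplitude with identical narrow bands excluded from every condition, including baseline, and report it alongside the unfiltered value, explaining that it omits phase-locked activity. If you need that component itself, identify single motor units with fine-wire or high-density surface EMG and measure their firing rates and recruitment.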